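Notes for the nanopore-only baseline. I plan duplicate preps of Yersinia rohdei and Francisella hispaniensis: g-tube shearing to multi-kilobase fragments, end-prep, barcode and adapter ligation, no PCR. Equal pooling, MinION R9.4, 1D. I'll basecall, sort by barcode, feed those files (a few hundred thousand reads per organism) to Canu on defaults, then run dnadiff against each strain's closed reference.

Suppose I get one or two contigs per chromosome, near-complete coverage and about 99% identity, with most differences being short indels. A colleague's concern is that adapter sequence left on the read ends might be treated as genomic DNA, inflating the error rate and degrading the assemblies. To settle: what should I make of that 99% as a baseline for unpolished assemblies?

The reads will carry adapter and barcode sequence unless I trim them, but this amounts to roughly 50 to 100 bases at each end of a read several kilobases long. To lower the assembly's identity, those bases would have to survive into the consensus.

There is little opportunity for that. Shearing breaks the DNA at essentially random positions, so wherever one read ends in adapter, many others run through with genomic sequence. A few hundred thousand multi-kilobase reads give very roughly a hundredfold coverage or more of these genomes, and Canu corrects reads against one another and trims ends that overlaps do not support. A remnant might persist at a contig tip, but even a few hundred bases would be around 0.01% of a chromosome, against the tens of thousands of differences implied by 99% identity. One or two contigs with near-complete coverage would also show that adapters had not appreciably disrupted assembly.

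I will therefore take 99% as a sound baseline for unpolished Canu assemblies of R9.4 1D reads with this basecaller. It means about one error per hundred bases, and the excess of short indels fits the systematic errors of this chemistry, particularly miscalled homopolymer lengths, which extra depth does not average away. Chromosome structure is well recovered, although frameshifts will interrupt many predicted genes. I will report identity, aligned fraction, and indel and substitution counts for each duplicate, and measure polishing gains against those values.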